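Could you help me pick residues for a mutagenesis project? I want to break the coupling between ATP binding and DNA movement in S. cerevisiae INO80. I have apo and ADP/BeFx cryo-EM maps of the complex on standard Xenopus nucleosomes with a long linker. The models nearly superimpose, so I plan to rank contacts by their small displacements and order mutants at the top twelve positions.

Hold the order, because frog histones can hide the very movement you want to disrupt. First remake your nucleosomes with yeast H2A, H2B and H3, retaining Xenopus H4. Check sliding against the old batch on the same DNA at 10°C, with 40 nM INO80 and 10 nM nucleosomes. It should be dozens of times faster. Then recollect both maps and choose residues where the ATPase lobes close or DNA unwraps. Treat these as candidates until you have assayed them on the yeast substrate. Ranking your present displacements could simply rank noise.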